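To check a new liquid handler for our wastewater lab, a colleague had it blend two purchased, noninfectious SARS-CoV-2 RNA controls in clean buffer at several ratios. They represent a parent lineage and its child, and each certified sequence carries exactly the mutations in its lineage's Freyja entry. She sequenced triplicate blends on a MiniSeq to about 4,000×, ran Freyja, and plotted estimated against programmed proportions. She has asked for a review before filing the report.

Viral genomes in sewage usually carry mutations beyond their lineage's root, sometimes including a neighbor's. That is why one barcode per lineage can misdivide a parent and child at any depth, and why such samples call for fitting haplotypes from a full tree before summing. These tubes, however, contain only two known sequences, each identical to its barcode. There is no reference mismatch to correct, so her choice of Freyja is sound.

The report should document the ordinary procedure:

1. Calculate each expected share from measured stock concentrations and programmed volumes. The child's share is its concentration times its volume, divided by the sum of those products for both controls.
2. Align the reads to the reference used by the barcodes, trim primers, and exclude bases below Phred 20.
3. Inspect coverage at the sites separating parent from child. There are few of them, so a single failed amplicon can matter despite a high average depth.
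4. Run `freyja variants` to obtain allele frequencies and depths, then `freyja demix` to estimate proportions. Record the barcode version.
5. Use `freyja boot` to describe read sampling uncertainty, and use the independent blends to assess preparation variability.
6. Compare estimated and expected shares against the lab's preset tolerance. Check a blank and each unmixed control for contamination, adding these if they were not run.

If a blend misses its target, she should examine stock quantification, dispensing and unequal amplification. A matching blend pipetted by hand would help separate the robot's contribution from the assay's. Searching a tree for more candidates would add nothing, since both true sequences are already in the fit.

I approve the analysis, subject to those routine checks. Its conclusion should stay with the liquid handler, because success on these controls does not establish how accurately the same lineages would be separated in sewage.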